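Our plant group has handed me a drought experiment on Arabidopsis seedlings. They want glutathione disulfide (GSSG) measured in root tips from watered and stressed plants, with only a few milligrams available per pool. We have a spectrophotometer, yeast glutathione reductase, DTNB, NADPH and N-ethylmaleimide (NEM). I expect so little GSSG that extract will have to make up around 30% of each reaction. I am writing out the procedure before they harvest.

My biggest decision is how to remove NEM, which protects the sample but inhibits the reductase. At this loading, the familiar dichloromethane wash would sacrifice about half my rate, probably through dissolved solvent. Chloroform and ethyl acetate would be worse. Matching the standards would give me unbiased but weak readings. I'll choose 1-octanol, which scarcely dissolves in water and should keep about 95%.

1. I'll homogenize each weighed pool immediately in about 180 µL of buffer with 2 mM NEM. After two minutes I'll add trichloroacetic acid to 1.5–2% and centrifuge. I won't linger, because NEM slowly modifies GSSG.
2. I'll shake 150 µL of supernatant with 750 µL octanol for two minutes, spin for 30 seconds at 10,000 × g, and discard the upper layer.
3. I'll repeat that twice with fresh octanol. Each round removes about 80% of the NEM, leaving roughly 16 µM at the end. Nothing needs evaporating.
4. I'll add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base, checking the pH on a mock extract.
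5. I'll add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL, and record A412 for two minutes. Everything stays at one temperature, since each degree shifts the rate by several percent.
6. I'll subtract the blank slope, divide by the calibration slope from standards taken through every step, and correct for dilution and tissue mass.

Beforehand, I'll check linearity with our enzyme lot and aim for a lowest standard at least three times as fast as the blank. If a processed standard runs much slower than GSSG in buffer, I'll test acid alone, then acid plus octanol, then both with NEM. This recipe comes from blood work and I can't assume it suits roots, so spare seedlings will go toward replicate precision and spike recovery.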